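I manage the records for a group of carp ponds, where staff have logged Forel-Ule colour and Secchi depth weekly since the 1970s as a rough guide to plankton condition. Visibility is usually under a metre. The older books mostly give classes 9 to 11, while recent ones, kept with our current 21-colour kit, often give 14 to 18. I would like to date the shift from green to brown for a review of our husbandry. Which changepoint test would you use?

Any such test might simply date the purchase of a kit. Classes 1-11 belong to the Forel set and 12-21 to the Ule set, and staff holding only the former could never have written down brown.

Start by counting readings of 12 or more in each year's murky samples, after checking that the books did not number Ule colours separately. Use your recent records to choose a Secchi cutoff at which those classes are common. The expected yearly count is the number of samples within that cutoff times the recent proportion reaching 12. Regard years with almost none, against many expected, as probably capped even without a purchase record, especially if elevens or blanks accumulate.

Your ponds need extra care, because a dense green bloom can truly stay below 12. Compare the same ponds in the same season at equal Secchi depth. If all break through 11 together with no change in visibility, suspect the kit.

Set capped periods aside completely, and seek changes only after high classes become routine. If few years remain, review transparency instead.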